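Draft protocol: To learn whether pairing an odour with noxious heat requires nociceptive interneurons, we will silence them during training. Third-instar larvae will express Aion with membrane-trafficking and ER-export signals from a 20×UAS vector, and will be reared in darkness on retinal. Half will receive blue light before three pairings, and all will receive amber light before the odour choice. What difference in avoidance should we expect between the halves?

Comments: The construct raises the supply of working protein in two ways at once, by making more and by delivering it better. Such gains can overshoot together, so that cells are disturbed while the tool is nominally off.

Your comparison relies on the half without blue light sensing heat normally. If their nociception is already weakened, they may learn poorly too, although the effect on learning would have to be measured. Expect a gap that could be misleadingly small, suggesting that these neurons contribute little to training.

Aion with these signals needs less expression than its parent. From 20×UAS it impairs baseline nociception in this circuit, whereas 5×UAS suffices for inhibition. Nobody knows why, so darkness cannot be counted on to protect you. Revise the protocol as follows.

1. Put the opsin in a 5×UAS vector, such as pUAST-attB at attP2, omitting Syn21 as a precaution.
2. Before any activating light, compare heat responses and learning in retinal-fed larvae with those of parental and no-retinal controls.
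3. If they differ, exclude light leaks and lower expression.
4. Once they match, confirm that 30 seconds of 460 nm light at 0.08 mW/cm² reduces heat responses throughout the training period.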